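Can tubing change a measurement? When aerosol from successive heated-tobacco sticks travels through tubing and a filter to an analyser, nicotine can read progressively lower and later, probably because accumulated condensate holds it back. Material that a molecule is meant simply to pass may retain it.

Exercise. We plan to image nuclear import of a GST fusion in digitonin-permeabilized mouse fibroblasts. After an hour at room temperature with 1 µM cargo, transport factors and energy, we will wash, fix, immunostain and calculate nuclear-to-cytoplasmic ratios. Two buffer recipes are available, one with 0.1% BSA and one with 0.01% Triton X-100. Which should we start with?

Solution. Dilute cargo must cross supposedly inert material, whose many weak contacts can add up to a firm hold. Cargo corresponds to nicotine, and cytoplasmic remnants to the coated tubing. Here, however, the retaining material is itself measured, so stuck cargo raises the denominator and understates import. Nor can we clean this path, which belongs to the cell.

Start with 0.01% Triton. Limited evidence from human cells indicates that it suppresses sticking slightly better than even 1% BSA, while nuclei still accumulate cargo and exclude antibodies. For fibroblasts, check this by comparing no blocker, 1% BSA and Triton. After the full hour, stain for nuclear PARP without further permeabilization. Nuclei should stay dark, but stain in a 0.25% Triton control. Keep the trace detergent if it gives the lowest background with nuclei intact.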